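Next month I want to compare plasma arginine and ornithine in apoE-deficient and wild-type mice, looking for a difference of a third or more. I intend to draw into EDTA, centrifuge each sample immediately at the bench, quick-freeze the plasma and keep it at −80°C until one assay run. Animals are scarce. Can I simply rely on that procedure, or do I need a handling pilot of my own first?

I can rely on it without a pilot. The trouble I need to avoid appears in some mouse blood that has sat on ice for about two hours, where arginine reads under 20 µM and ornithine over 150 µM, most likely because of the wait. My procedure should avoid that pattern. Smaller losses remain possible, so I'll handle both genotypes identically and alternate between them.

What matters most is following the whole procedure, with no swapping of anticoagulant and no letting a few tubes accumulate when I'm busy. I'll label vials beforehand and finish freezing one plasma before starting the next mouse. For orientation, fasted C57BL/6J and apoE-deficient mice handled promptly average about 70–115 µM arginine and 60–85 µM ornithine.

A pilot would become necessary if I had to introduce a delay. I'd then split several draws per genotype, spin one half immediately and the other after the longest hold, freeze each on separation and assay them together. Every pair would have to differ by far less than my target effect.

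My schedule has no such delay, so I'll book the centrifuge and go ahead.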